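A biochemist would naturally assume that if a kinase breaks up a protein complex, pulling down one subunit will recover less of the other. Yet when the kinase touches only 1% of the complexes, halving those shifts the total by just 0.5%. Any bulk measurement scales an effect down by the share of material that takes part.

**Exercise**

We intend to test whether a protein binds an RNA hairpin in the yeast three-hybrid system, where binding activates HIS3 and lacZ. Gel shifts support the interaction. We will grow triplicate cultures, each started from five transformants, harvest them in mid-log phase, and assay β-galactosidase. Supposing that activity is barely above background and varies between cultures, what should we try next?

**Solution**

Each reading averages several lineages, so any that stay inactive will drag down those that respond. The culture matches the whole stock of complexes, and an active transformant matches the kinase-bound few. We might thus reject a good RNA partner as marginal.

In the related GAL4 two-hybrid assay, real binding can activate reporters in only 5–20% of colonies. This is grounds for suspicion here, and needs checking.

Patch 50–100 transformants individually, and do likewise for controls lacking the hairpin or the protein insert. Score the fraction that activates both reporters. If averaging is to blame, a few should be clearly positive, more than in the controls, and the excess should recur after another transformation. Uniformly faint patches would point elsewhere.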